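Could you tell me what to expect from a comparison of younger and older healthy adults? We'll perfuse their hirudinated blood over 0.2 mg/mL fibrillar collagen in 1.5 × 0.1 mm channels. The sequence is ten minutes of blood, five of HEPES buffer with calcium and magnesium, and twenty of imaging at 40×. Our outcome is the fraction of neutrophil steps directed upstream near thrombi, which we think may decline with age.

Your measurement falls after the activity that drives the behaviour has ended. When a stimulus has to be produced afresh from moment to moment, late observers find good and poor responders alike at baseline, and any gap between them shrinks.

In your sequence, the buffer ends thrombus growth. The chemical trail that neutrophils follow probably fades once platelets stop arriving. Whatever the mechanism, washout slows healthy cells and takes away their upstream preference, despite the calcium and magnesium. Expect little upstream bias in either group, which could hide a real effect of age. I wouldn't put a figure on the slowing, as the evidence comes from few donors.

To give a difference the chance to appear, image while whole blood continues to feed the thrombi. Stain it beforehand with 2 µg/mL Hoechst and 1 µM DiOC6, and omit the buffer. Set 15 µL/min, giving 100 s⁻¹, and fill the syringe with 0.45 mL plus dead volume. Begin your twenty-minute movie at minute ten, leaving the flow unchanged to the end. Under those conditions, your younger group should show the upstream bias against which to judge the older one.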